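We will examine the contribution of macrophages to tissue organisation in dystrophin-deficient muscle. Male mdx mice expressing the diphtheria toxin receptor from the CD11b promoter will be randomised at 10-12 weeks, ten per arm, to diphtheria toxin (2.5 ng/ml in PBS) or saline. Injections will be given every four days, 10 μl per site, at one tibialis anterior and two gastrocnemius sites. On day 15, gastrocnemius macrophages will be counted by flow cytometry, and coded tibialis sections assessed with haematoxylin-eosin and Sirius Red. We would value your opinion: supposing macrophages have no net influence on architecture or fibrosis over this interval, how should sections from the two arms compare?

Repeated needle entry will injure a muscle as small as the tibialis, and 10 µl is roughly a fifth of its volume. Four rounds could leave tracks of regeneration and collagen. Both arms receive the same needles, volumes and schedule, however, and PBS versus saline is a negligible difference, so this damage should be shared if sections are taken at matching levels.

What the saline arm does not share is the toxin itself and the death of the targeted cells. Either could, in principle, damage tissue independently of macrophage function. Here each site receives only 25 pg, or 75 pg per session, thousands of times less than the hundreds of nanograms commonly used for systemic depletion. The injected concentration is about 40 pM, which can act locally on cells bearing the receptor, but ordinary mouse cells are roughly a thousandfold or more resistant. Direct fibre toxicity or systemic illness is therefore implausible. Dying myeloid cells may add some debris or transient infiltrate, but this would have to be substantial to alter architecture or collagen against the ongoing necrosis of mdx muscle.

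Depletion is also being measured in a different muscle from the one examined histologically. The gastrocnemius is roughly three times larger and receives twice the dose, so exposure per gram is comparable and it is a reasonable proxy. With so small a dose, depletion could be partial, but that would limit what a null result means and would not create a difference. F4/80 staining of adjacent tibialis sections would confirm it locally.

On your supposition, the two arms should look alike. Both should show patchy necrosis, centrally nucleated fibres, variable fibre size, needle tracks and a similar, modest Sirius Red area. Toxin-treated sections may contain fewer mononuclear cells if depletion works, so keep infiltrate separate from the architecture score, but I would expect no systematic difference in organisation or fibrosis.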